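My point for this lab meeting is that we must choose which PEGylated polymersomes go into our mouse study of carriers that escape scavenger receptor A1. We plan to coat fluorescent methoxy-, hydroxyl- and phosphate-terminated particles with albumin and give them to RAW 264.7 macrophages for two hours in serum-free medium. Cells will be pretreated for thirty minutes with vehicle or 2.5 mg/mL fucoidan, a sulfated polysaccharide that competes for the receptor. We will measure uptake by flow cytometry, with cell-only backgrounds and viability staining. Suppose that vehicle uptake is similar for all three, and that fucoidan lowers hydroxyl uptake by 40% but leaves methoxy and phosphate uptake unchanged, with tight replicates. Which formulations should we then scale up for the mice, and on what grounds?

At face value, hydroxyl particles use scavenger receptor A1, while methoxy and phosphate particles escape it and should advance. That reading requires fucoidan-treated cells to differ from vehicle cells only in having one receptor blocked.

Several alternatives fall away quickly. Particle brightness cancels within each formulation's comparison, backgrounds cover autofluorescence, and viability staining covers cell death. Tight replicates make a large overlooked decrease unlikely, although they cannot exclude a systematic effect.

Fucoidan itself is harder to dismiss. As a matter of general pharmacology, it binds several receptors and can activate macrophages, and 2.5 mg/mL is a heavy dose. Stimulated uptake by another route could cancel the loss of receptor uptake. If it remains in the serum-free medium, it could also disturb the albumin coat or cluster the particles, increasing their delivery to cells. The hydroxyl decrease might seem to validate the blockade, but these effects can depend on surface chemistry, so it cannot validate the other two results. The phosphate result deserves particular suspicion because this receptor is known to favor polyanionic surfaces. Masking is only a risk, but the design cannot distinguish it from escape.

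The vehicle data also matter. Assuming comparable brightness, macrophages take up methoxy and phosphate particles as readily as hydroxyl particles. Even true independence from this receptor would therefore have shown no benefit in avoiding macrophages. In mice, moreover, other plasma proteins will join or replace the albumin and may change the route again.

The supported conclusion is that hydroxyl uptake has a fucoidan-sensitive component under these conditions. It is quite clear that escape has not been demonstrated for the others, although methoxy remains the best guess on chemical grounds.

No formulation should be scaled up yet. All three should first be incubated in mouse plasma and compared at small scale in receptor-knockout and matched parental macrophages, without fucoidan. The mice should receive whichever formulation shows low uptake in parental cells and no further drop when the receptor is absent.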